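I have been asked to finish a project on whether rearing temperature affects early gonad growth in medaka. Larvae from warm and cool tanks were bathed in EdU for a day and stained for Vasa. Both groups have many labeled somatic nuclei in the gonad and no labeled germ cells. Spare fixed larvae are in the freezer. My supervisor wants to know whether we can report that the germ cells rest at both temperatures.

I can't say that yet. In larval zebrafish, multiplying germ cells can stay EdU-negative while most neighboring somatic cells label, so our bright soma validates nothing about the germ line. I'll stain the spares for Vasa and phospho-histone H3, which needs no uptake, amplify the latter with tyramide, and compare the percentage of germ cells with nucleus-wide signal. Zebrafish results vary between labs, and medaka may differ, so I'll also count germ cells at successive ages. If numbers rise while EdU stays at zero, the assay has failed.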